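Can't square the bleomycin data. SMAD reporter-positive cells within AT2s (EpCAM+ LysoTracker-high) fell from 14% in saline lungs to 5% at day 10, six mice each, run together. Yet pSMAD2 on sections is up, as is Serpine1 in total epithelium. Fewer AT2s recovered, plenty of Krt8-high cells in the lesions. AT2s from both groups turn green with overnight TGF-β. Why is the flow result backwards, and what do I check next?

Most likely, the responding cells have left your AT2 gate. After bleomycin, AT2s with high TGF-β signaling enter the Krt8-high transitional state and lose lamellar bodies, and therefore LysoTracker staining. Your gate keeps the less affected cells, while sections and total epithelial RNA include the responders. The overnight induction shows that the reporter still works in the cells you recover, although it may miss weak activity in vivo.

- Start by regating your existing files on all live EpCAM+ cells and plotting reporter against LysoTracker. Positives accumulating in the dim or negative fraction would support exit from the gate. Compare counts as well as percentages, ideally against a bleomycin-treated nonreporter lung, since injury raises autofluorescence.
- Next, costain sections for GFP, Krt8, pro-SPC and pSMAD2. If Krt8-high cells are green there but absent by flow, you are losing them during digestion of the lesions. Check the strainer residue and try adding collagenase to a dispase digest.
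- If those cells or the remaining AT2s have pSMAD2 but no GFP, the reporter may read poorly in that state. Sort fresh LysoTracker-high and low epithelium from both groups and compare GFP transcript with Serpine1, Krt8, Cldn4 and Sftpc. Conclude that signaling has fallen in AT2s only if their own pSMAD2 and Serpine1 fall too.

For the next cohort, Sftpc-CreER lineage labeling would test exit directly by capturing AT2-derived cells whatever their LysoTracker level, with tamoxifen finished at least two weeks before injury. If recovery remains poor, make section counts your main readout.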